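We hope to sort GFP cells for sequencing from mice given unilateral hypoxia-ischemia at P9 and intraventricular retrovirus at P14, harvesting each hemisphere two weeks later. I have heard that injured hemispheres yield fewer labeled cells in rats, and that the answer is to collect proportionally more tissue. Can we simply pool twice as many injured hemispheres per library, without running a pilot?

No, measure before you commit those animals. Rats injured at P6 and injected at P8 do have fewer labeled cells on the injured side, both at 48 hours and two to three weeks later. The best bet is that injury thins out the dividing progenitors a retrovirus needs. With mice and a five-day interval, a shortfall is a possibility to check, and twofold is an arbitrary allowance.

Take a few pups at 48 hours after injection and a few at harvest age, with hypoxia-only shams to assess the contralateral baseline. In matched sections, divide injured by contralateral GFP counts to get R. Run a practice sort at harvest age too, because recovered cells are what fill a library.

An endpoint R close to 1 calls for equal pools. A low one makes about 1/R times as much injured tissue the first thing to try. Keep the totals for interpreting the sequencing, since a cell type can occupy more of a library without being more numerous in the brain. Set the breeding order once the pilot is counted.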